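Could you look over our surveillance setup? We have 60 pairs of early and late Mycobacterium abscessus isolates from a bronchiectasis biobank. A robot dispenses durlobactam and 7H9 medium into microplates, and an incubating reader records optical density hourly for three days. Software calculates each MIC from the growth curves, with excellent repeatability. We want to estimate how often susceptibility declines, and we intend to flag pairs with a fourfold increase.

Your reader still measures growth in broth, where durlobactam resistance can stay hidden however precise the instrument is. PonA1 loss can leave liquid MICs flat or merely doubled while raising agar MICs beyond sixteenfold.

Base the estimate on agar dilution of all 60 pairs, including unflagged ones. Prepare 48-well plates of 7H10 with a doubling series from 1 through at least 128 mg/L. Spot 15 µL at OD600 0.05, incubate five days, and count independently confirmed rises of fourfold or more. Evidence beyond one laboratory background is lacking, so keep the reader results for comparison.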